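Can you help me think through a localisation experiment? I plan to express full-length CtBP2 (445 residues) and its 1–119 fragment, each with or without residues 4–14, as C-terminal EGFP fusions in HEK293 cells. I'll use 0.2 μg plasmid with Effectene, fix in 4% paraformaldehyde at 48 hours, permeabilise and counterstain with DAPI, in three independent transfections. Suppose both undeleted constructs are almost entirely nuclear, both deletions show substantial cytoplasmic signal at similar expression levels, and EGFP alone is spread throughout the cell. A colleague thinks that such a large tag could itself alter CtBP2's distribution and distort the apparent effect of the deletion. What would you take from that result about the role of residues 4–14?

The obvious reading is that residues 4–14 are needed for efficient nuclear accumulation of CtBP2. Removing them shifts protein into the cytoplasm in two different settings, at similar expression levels, and the nuclear localisation of the undeleted fragment shows that the first 119 residues are enough to concentrate a fusion there.

Your colleague is right that EGFP is a substantial addition. At about 27 kDa, it takes the full-length protein to roughly 75 kDa and the fragment to roughly 40 kDa, which will slow passive movement through nuclear pores. To undo your reading, though, it would have to create the difference between the deleted and undeleted proteins, for example by masking a second localisation signal that would otherwise make residues 4–14 dispensable.

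Your results give little reason to suspect that. Each pair carries the same tag in the same position, and an 11-residue deletion changes the mass by only about 1 kDa. Both undeleted fusions are almost entirely nuclear, so the tag evidently permits nuclear accumulation, while the spread of EGFP alone shows that it does not drive it. The deletion also has the same effect whether EGFP follows residue 119 or residue 445, which places it in very different structural surroundings and on fusions of very different sizes. The tag might influence the exact nuclear-to-cytoplasmic ratio, but it is an unlikely source of the same shift in both pairs. You can express that shift by measuring the ratio per cell with DAPI masks and summarising it for each transfection.

The straightforward reading holds. Residues 4–14 are required for CtBP2's normal, strongly nuclear distribution in these cells, whether they act through import or retention, and they perform that role without needing residues 120–445.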